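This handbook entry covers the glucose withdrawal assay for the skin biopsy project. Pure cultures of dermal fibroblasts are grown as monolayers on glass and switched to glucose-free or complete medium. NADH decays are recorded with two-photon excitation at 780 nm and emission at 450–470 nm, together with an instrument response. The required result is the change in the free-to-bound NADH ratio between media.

In keratin-rich cells, excitation from about 780 nm upward lets keratin's 1.5 ns fluorescence pose as bound NADH, which calls for 720–750 nm excitation and keratin controls. Fibroblasts lack keratin, so the standard analysis applies to these recordings.

1. Confirm that both groups were imaged at the same wavelength, power and temperature, because differing conditions can shift the decays.
2. Select the cytoplasm and bin pixels consistently, because sparse photon counts make amplitudes unstable.
3. Fit two exponential terms convolved with the recorded response, so that instrumental broadening does not distort the fast term. Inspect the residuals for fitting faults.
4. Assign the fast amplitude, a₁, to free NADH and the slow amplitude, a₂, to bound NADH. Other proteins fluoresce a little, but there is no keratin pool to swell a₂.
5. Report a₁/a₂ together with τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), since τm is more repeatable than the individual components.
6. Compare the media across independent cultures, because cells sharing a dish are not independent replicates.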